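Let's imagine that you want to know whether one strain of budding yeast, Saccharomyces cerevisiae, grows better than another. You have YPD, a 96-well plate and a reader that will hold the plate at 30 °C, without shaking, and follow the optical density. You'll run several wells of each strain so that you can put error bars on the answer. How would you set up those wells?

Most of you would dilute the cells a long way, just as you do for a shaker. You might even defend it with a calculation: a thousand cells, a square root of about thirty, so three percent error. Surely the curves will coincide.

They won't. Look under a sparsely seeded plate the next day and you'll see little separate colonies, and wells you filled from the same tube will have traced different curves. Seed more heavily, and you see an unbroken lawn, with replicates that track each other closely. We think the scatter comes from where the cells happen to sit, though the wells might also grow different amounts of yeast.

So here is what you do. Take cells in log phase and read them in a standard spectrophotometer. Dilute to an OD600 of about 0.01, which would be sixtyfold from a reading of 0.6. Dispense 200 microliters, because smaller volumes bring clumping and variability. Read every thirty minutes. Write both numbers down and use them together: 0.01 and 200 microliters.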